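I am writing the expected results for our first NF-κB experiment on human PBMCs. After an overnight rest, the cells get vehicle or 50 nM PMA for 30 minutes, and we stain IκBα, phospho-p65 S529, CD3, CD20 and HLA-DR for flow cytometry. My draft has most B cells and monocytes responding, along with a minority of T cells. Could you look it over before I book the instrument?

Predict that essentially all T cells and all B cells will respond, with no robust response in monocytes. Draw each lymphocyte peak moving as a whole, left for IκBα and right for phospho-p65.

A partial T cell response sounds reasonable because cytokine protocols pair PMA with ionomycin. Your markers report a much earlier event. PMA activates protein kinase C, which can drive IκB kinase without a calcium ionophore.

For each donor, add a third tube containing 100 ng/mL ultrapure LPS. It should shift monocytes strongly and leave lymphocytes unchanged. Stimulate all tubes in a 37°C water bath, stop with ten volumes of fixative for 10 minutes at 37°C, and permeabilize in methanol-based buffer on ice for 30 minutes. Then block, stain and compare each lineage with its own vehicle control.

If many T cells stay unshifted after PMA, inspect the reagent, temperature and fixation. These expectations rest on limited evidence at one dose and time, so confirm them in a pilot.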